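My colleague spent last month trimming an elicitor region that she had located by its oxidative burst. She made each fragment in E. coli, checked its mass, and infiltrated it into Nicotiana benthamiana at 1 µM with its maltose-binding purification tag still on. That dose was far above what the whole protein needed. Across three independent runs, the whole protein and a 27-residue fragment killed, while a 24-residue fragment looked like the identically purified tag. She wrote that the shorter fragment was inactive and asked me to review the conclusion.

Her reading is sound. I would question a negative obtained only with a free synthetic peptide, because such peptides can leave tissue alive even when the same segment kills on a carrier. Her fragments all retained their carrier, however. The shorter one was intact and repeatedly matched the negative control while a longer one killed. She can report it as inactive for cell death as a fusion at 1 µM, then test the 25- and 26-residue versions in the same way to locate the boundary.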